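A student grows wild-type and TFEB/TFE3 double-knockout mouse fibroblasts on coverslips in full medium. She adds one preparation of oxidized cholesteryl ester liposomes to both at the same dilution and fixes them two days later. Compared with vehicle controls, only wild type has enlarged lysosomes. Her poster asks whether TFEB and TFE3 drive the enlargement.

1. What else could explain the protection?

Delivery may have failed. Even well-fed knockouts can accumulate less dextran and no detectable added cholesterol from liposomes.

2. What should she measure first?

She should measure uptake in her own lines, because results elsewhere conflict. Across doses and times, she washes cells and subtracts vehicle from treated cholesterol, each per milligram of protein.

3. Which comparison answers her question?

She compares lysosomes at doses giving both lines equal loads over the same duration. A remaining difference supports a role beyond uptake.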